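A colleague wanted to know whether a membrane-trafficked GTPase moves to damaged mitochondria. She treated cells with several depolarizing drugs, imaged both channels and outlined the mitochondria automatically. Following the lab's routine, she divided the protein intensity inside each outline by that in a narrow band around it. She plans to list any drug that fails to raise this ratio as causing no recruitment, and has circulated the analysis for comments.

The ratio cannot support those negatives. Protein delivered on vesicles may collect just outside the outline, where it enlarges the denominator. Strong recruitment could then lower the ratio. Switching to Manders coefficients would still miss adjacent puncta, however many repeats agreed.

She should first plot both channels along lines crossing mitochondria, separately for every drug. Where peaks are displaced, the whole comparison needs a proximity measure.

One option is to binarize both channels after median and top-hat filtering, then calculate min(m/p, p/m) × (m + p)/(2u) in a moving window. Here m counts mitochondrial pixels, p protein pixels and u pixels in either mask. She should average windows containing both, choose their size on separate controls and treat experiments as replicates.

Evidence for the index is limited, so she should also vary thresholds and test puncta distances against positions randomized within the same region. Higher proximity would indicate nearby accumulation only. A drug belongs on her negative list only if it demonstrably acted and proximity also stayed level.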